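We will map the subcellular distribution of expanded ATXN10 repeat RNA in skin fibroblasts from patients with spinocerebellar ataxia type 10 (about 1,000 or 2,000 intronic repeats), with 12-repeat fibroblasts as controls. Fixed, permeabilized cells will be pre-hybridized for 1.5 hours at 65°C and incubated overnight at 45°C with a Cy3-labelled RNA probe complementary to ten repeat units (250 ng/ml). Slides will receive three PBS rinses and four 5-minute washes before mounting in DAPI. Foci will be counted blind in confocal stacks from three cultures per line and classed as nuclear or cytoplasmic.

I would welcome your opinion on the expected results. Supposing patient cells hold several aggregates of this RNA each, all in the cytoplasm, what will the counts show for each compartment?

Patient cells should show several cytoplasmic foci each and few or no nuclear foci. The 12-repeat controls should be near zero in both compartments.

An expanded transcript offers roughly 100 to 200 probe sites, so an aggregate of several transcripts will be bright. A normal transcript accommodates only about one probe and will not stand out as a focus. Confocal stacks with DAPI will distinguish aggregates lying above or below the nucleus from those within it.

Could the probe also label the repeat in genomic DNA? That requires the duplex to open and stay accessible, and there is no dedicated denaturation step. Even if the warm pre-hybridization opened some of this AT-rich tract, the single expanded allele would give only about one nuclear dot, and could not create or conceal cytoplasmic foci. General probe sticking should affect patient and control cells alike, so it would appear in the control counts and would not explain a patient-specific excess. The design should therefore report the cytoplasmic distribution correctly.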